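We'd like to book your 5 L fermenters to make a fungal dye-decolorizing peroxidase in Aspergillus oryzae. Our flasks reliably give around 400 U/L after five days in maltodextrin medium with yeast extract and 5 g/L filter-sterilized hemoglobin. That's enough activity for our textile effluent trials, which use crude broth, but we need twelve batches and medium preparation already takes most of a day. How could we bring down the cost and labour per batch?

I'd first try replacing the filter-sterilized hemoglobin, probably your slowest step and a major cost, with soy protein or skim milk. For manganese peroxidase in A. niger these can work as well, because the benefit can come from protein rather than heme. That varies between systems, so check it with your strain and enzyme.

1. Before booking, run triplicate flasks with 5 g/L soy protein or 7.5 g/L skim milk powder, from 50 g/L stocks autoclaved for 15 minutes, against your current recipe and an unsupplemented control. Choose on cost per unit of activity.
2. If those disappoint, try autoclaved hemoglobin at 1, 2.5 and 5 g/L, including feed-grade powder or blood meal, though autoclaving can lower the titre considerably. Hemin at 50 to 500 mg/L, fresh in dilute NaOH, is another option, but may cost more and do nothing.
3. Use food-grade maltodextrin and technical yeast extract, and preweigh all twelve batches in one session. Disperse the powders cold, sterilize in the vessel at 121 °C for 30 to 45 minutes, then add the protein stock.
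4. Run one pilot at your flask temperature and pH, with 3.5 L, 0.5 to 1 vvm air and dissolved oxygen above 30%. Include antifoam, and assay daily in case you can harvest earlier.
5. Inoculate from one frozen spore bank, and harvest through filter cloth.

If the twelve batches are only for volume, a maltodextrin feed may raise the titre enough to need fewer, and you can pool and freeze the broth after checking that activity survives thawing. Include a heat-inactivated broth control in the effluent trials, since solids and any residual heme can remove some colour themselves.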